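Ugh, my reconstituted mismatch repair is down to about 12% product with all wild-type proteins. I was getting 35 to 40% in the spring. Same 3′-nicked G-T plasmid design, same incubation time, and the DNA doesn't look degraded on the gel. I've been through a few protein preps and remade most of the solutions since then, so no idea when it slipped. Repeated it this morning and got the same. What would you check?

I'd check the remade solutions first, especially salt and ATP. Make fresh buffer with new ATP, dNTPs and DTT, and titrate total KCl from about 75 to 150 mM at 5 mM magnesium. Count the salt arriving with your proteins, since more dilute preps bring in more.

Next I'd suspect a weak prep, particularly MutLα or RFC. Swap in spring aliquots one at a time, or add two to three times more of each protein separately. If a 5′-nicked substrate repairs normally, focus on MutLα, RFC and PCNA loading.

Intact DNA can still be poorly nicked, so check that it's open circle, and confirm that your scoring enzyme fully cuts a homoduplex control. If nothing helps, try an active nuclear extract. Good repair there clears the substrate and points back to your proteins.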